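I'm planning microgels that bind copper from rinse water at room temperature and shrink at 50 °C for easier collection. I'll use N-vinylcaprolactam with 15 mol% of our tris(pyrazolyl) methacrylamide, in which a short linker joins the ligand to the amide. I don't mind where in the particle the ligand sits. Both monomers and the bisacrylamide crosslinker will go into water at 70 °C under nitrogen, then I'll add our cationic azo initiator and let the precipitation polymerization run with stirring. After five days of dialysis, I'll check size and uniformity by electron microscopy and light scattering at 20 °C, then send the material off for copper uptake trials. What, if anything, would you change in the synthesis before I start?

The recipe is a standard batch precipitation polymerization, apart from 15 mol% of a bulky ligand monomer, which is probably near a third of the monomer mass. Since ligand position does not matter, the natural response is to run it unchanged.

At 70 °C the growing chains should collapse and the azo initiator should decompose at a useful rate. Vinylcaprolactam hydrolyses in acid, but this initiator avoids the acidification associated with persulfate. Copper is absent during synthesis, so it cannot interfere, and five days of dialysis should remove soluble leftovers.

If a properly executed batch still gave unusable material, I would suspect the mismatch in monomer reactivity. Growing radicals generally add methacrylamides much more readily than vinyl lactams, so the earliest chains would be rich in ligand and bisacrylamide. That could simply produce a ligand-rich core, which is acceptable. However, those chains also nucleate the particles. If they are hydrophobic and sticky, they could form irregular aggregates, leaving the later vinylcaprolactam to form separate, poorly crosslinked material. Copper binding and thermal collapse might then belong to different populations.

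At a few percent ligand I would discount this, because the initiator's charge should stabilize the nuclei. At this loading, with three largely uncharged pyrazoles per monomer, the ligand could dominate nucleation. Indifference to its position therefore does not remove the risk, and dialysis would not repair the result.

I would switch to a semibatch addition, starting with the vinylcaprolactam and part of the crosslinker. At the first turbidity, I would begin feeding the ligand and remaining crosslinker over about an hour, using minimal ethanol if needed for dissolution. Before sending material away, I would extend the light scattering to 50 °C, since the ligand may shift or weaken the collapse. I am fairly sure the monomers will be consumed unevenly, and moderately confident that feeding will give more uniform, responsive particles than adding everything together.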